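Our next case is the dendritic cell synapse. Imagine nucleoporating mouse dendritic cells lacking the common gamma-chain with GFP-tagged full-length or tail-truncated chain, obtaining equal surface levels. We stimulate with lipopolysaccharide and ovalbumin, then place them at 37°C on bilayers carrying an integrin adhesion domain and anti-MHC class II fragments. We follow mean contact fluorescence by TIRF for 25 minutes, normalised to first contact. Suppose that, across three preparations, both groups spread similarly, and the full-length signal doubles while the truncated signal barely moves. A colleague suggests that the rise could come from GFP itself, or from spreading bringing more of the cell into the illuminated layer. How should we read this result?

We begin with what TIRF sees: fluorophores within roughly 100–200 nm of the glass. A rising signal means that more tagged protein is entering this thin layer. That could reflect recruitment, but a cell flattening against the bilayer can also bring more membrane and nearby contents into view, so our colleague's suggestions deserve a comparison with the controls.

We can ask what each would predict for the truncated chain. If GFP itself drove accumulation at the contact, both constructs should accumulate, since both carry the tag. If spreading produced the rise, both should brighten, since they start at equal surface levels and the cells spread similarly. We are also measuring mean fluorescence, so simply enlarging the contact at a constant receptor density would not raise the value. The truncated construct thus shows us how much the tag and spreading contribute under these conditions, and its signal barely moves. Neither can account for a doubling confined to the full-length chain.

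The rest of the design supports this comparison. Both groups lack the endogenous chain, so there is no native protein to compete with or stand in for the constructs. Both undergo the same nucleoporation, stimulation and imaging. Normalising to first contact removes differences in starting brightness between cells, and agreement across three preparations makes a peculiar batch unlikely. The relevant difference between the groups is the cytoplasmic tail.

We therefore read the result as recruitment of the common gamma-chain to the dendritic cell's contact with the adhesion and anti-MHC class II bilayer. Its level there roughly doubles over 25 minutes, and that recruitment requires its cytoplasmic tail.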